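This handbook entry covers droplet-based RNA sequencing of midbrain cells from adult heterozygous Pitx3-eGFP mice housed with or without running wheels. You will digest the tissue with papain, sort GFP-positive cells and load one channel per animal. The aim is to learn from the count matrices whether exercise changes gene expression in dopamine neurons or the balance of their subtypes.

1. Annotate clusters with Slc6a3 (Dat), Nxph4, Gad2 and Th before summing counts. Dat-low cells can exceed half of the sequenced cells, and about half of them lack dopamine markers, so a quarter of your cells could be non-dopaminergic.
2. Build each animal's profile from Th-expressing clusters only. Include the Th-positive, Dat-low clusters, because these are dopamine subtypes too.
3. Measure subtype balance in age-matched sections from both housing groups, for example by in situ sequencing. Tissue estimates put Dat-low cells near a tenth, and filtering clusters does not repair proportions. Poor survival of Dat-high neurons during isolation is the likely, unproven reason for the gap.
4. Record discarded and unclassified cells in those sections, since undercounting in tissue may also contribute.
5. Before any bulk follow-up, stain a sorted aliquot for Th and Slc6a3 mRNA, because a bulk library cannot be filtered by cell. If Th-negative cells are rare, pool and report purity. Otherwise, try requiring a Dat-Cre-driven red reporter alongside GFP. That sort is not established and omits Dat-low subtypes, so confirm its purity and label the sample Dat-high.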